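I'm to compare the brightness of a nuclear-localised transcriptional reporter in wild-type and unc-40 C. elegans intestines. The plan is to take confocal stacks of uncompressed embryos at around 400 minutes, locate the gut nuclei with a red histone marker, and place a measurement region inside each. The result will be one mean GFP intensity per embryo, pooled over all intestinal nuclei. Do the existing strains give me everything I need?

This genotype and stage make me think briefly about twist. In unc-40 embryos, anterior rings with faulty rotation can have normal-looking dorsal and ventral nuclei, something observed without being tallied. If I were reporting whether rings had turned, I would need cell boundaries, plus movies for direction.

But my output is a pooled nuclear intensity. I use positions only to put measurement regions in the right places, and the histone marker gives me those directly. A nucleus contributes to the average whether its ring has turned fully, partly or backwards. I don't even need to know which side it started on, so there is no reason to cross in a membrane label.

The ordinary precautions will do. I'll match stages, hold laser power and detector settings constant, avoid saturation, and check that imaging depths are comparable between groups. Then I'll segment in red, measure background-subtracted green, and treat each embryo as one replicate.

I'll book the microscope and use the strains as they are.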